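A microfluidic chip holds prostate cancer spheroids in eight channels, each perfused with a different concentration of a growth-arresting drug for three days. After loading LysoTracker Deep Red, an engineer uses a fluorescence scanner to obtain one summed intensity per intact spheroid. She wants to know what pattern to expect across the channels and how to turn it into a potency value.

**1. Which way will the signal move?**

It should fall with dose, because the dye labels living outer tissue and the scanner sums that signal.

**2. Won't stressed cells produce a peak first?**

That is unlikely. Lost growth outweighs their slight brightening, so the decline can begin well before cells die.

**3. How should she estimate potency?**

She should normalize to vehicle and take the dose halfway down each step as its EC50. Evidence across formats is thin, so she should check that ATP from recovered spheroids gives values within about twofold.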